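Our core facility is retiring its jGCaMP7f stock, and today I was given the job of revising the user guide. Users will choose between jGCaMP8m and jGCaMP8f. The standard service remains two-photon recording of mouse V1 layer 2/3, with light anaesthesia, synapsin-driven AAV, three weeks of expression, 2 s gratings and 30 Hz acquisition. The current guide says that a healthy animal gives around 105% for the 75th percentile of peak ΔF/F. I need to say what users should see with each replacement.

I need two separate entries, because these variants behave very differently in our assay. Relative to jGCaMP7f, grating peaks at 30 Hz are about 0.85 times as large with jGCaMP8m and only about 0.4 times as large with jGCaMP8f. Multiplying our 105% gives roughly 90% and 40%, respectively.

Users will find that surprising, since both variants beat jGCaMP7f on single spikes. I should explain that a grating drives repeated firing, and a quickly fading, more linear signal probably piles up less. We also visit each cell only once every 33 ms and can miss its maximum. If I merely trimmed the old figure to 80% for everyone, users with healthy jGCaMP8f mice would think their injections had failed.

My draft procedure runs as follows.

1. Before using either figure, I will check that our benchmark and pipeline share these settings: neuropil subtraction with a coefficient of 0.7, ΔF/F = (F − F0)/F0, a baseline averaged over the preceding 0.7 s, and peaks from each cell's preferred stimulus. Cell selection must be consistent, with five trials per stimulus.
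2. I will remove any fixed amplitude cutoff, which would penalize jGCaMP8f. A cell will qualify through an evoked increase by one-way ANOVA at P < 0.01. Decay fits will additionally require a trial-averaged peak four standard deviations above baseline.
3. I will label both predictions provisional because the supporting data are sparse. Acceptable ranges will come from scoring healthy mice individually for each variant. I will list responsive fractions separately too, as jGCaMP8m tends to reveal more responding cells.
4. To see how much our scanning misses, I will acquire a strip at about 120 Hz and compare its peaks with a copy retaining every fourth frame. Doing the same for blanks will show the contribution of noise. I cannot promise that extra speed recovers the old values.

The guide will require new ratios for other stimuli, frame rates, cell types, expression methods, awake recordings or time-averaged scores.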